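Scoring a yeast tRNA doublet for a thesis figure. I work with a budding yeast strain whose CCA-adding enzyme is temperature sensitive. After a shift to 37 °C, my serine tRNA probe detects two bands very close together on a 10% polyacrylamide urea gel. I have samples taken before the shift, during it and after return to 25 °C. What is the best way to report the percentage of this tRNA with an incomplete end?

First find out which band has the complete end, since position alone cannot tell you. In starved Trypanosoma brucei, threonine tRNA without CCA runs above the longer, intact form on 8% polyacrylamide with 7 M urea. That does not establish the order for your yeast tRNA or gel, but it shows that a close doublet need not follow length.

Deacylate the RNA with mild alkali, then ligate an adapter using a splint that pairs with the complete CCA end. Compare reactions with and without ligase, and use pre-shift RNA to check that ligation is efficient. The band that shifts is intact, wherever it started.

Next, check the remaining band. A charging difference should vanish on deacylation, and a precursor should bind a leader, trailer or, where relevant, intron probe. Count complete, partial and missing tails by sequencing, and see whether incomplete reads track that band across your temperature series. Matched transcripts with and without CCA offer only supporting evidence, because they lack native modifications.

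Once ligation, sequencing and timing agree, report 100 × incomplete signal / (incomplete + intact signal).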